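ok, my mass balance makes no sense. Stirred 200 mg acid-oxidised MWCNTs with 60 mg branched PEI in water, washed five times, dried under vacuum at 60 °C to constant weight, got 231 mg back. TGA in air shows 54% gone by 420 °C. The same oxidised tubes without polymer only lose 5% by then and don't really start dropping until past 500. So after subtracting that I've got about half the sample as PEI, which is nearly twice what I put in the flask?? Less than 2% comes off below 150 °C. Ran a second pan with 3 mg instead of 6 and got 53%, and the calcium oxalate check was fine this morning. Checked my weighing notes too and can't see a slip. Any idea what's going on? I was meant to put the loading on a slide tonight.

Most likely the tubes are burning early once coated, so they get counted as PEI and your blank subtraction doesn't hold. Heat from burning PEI or catalysis by stray sodium may contribute. Both pans would share that bias.

Your weights give 31/231, or 13% PEI, assuming the starting tubes were dry and none were lost. Even retaining all 60 mg gives only 26%. For tonight, write "approximately 13 wt% PEI by mass gain, provisional" and leave the TGA figure off.

Next, get CHN analysis on dried coated tubes, bare tubes and neat PEI. From their nitrogen percentages, PEI wt% = 100 × (N_coated − N_tubes)/(N_PEI − N_tubes).

While you wait, you can run all three by TGA under nitrogen at 10 °C/min to 600 °C. Loading is the coated loss minus the bare loss, divided by the PEI loss minus the bare loss. Trust that only if CHN agrees, since bound PEI may char differently.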